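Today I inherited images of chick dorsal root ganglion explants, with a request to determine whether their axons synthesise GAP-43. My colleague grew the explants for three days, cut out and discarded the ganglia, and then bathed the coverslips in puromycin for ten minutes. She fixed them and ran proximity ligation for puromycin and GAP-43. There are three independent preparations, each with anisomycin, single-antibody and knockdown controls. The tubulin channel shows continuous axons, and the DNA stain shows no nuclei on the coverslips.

My first question is whether anything besides an axon could have supplied these tagged chains. That becomes a problem when connected cell bodies see puromycin, since signal can then appear hundreds of micrometres away within a brief pulse. In such cultures I would confine the label to axons and check for spread each way.

Here, though, the ganglia were discarded before puromycin went on, and no nucleated cells remain. GAP-43 delivered before the cut was already finished, and puromycin tags only chains still on ribosomes. Bath labelling was appropriate, and I can do the ordinary analysis.

I will mask axons using tubulin, apply one detection threshold with the conditions hidden, and calculate puncta per masked area. Then I will compare puromycin alone against anisomycin pretreatment, treating each preparation as one replicate. The single-antibody and knockdown samples will tell me whether the signal is specific.

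If density exceeds the inhibitor background and those controls behave, I will report that the isolated axons synthesise GAP-43. I will avoid calling each dot a translation site, because tagged chains can move after release.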